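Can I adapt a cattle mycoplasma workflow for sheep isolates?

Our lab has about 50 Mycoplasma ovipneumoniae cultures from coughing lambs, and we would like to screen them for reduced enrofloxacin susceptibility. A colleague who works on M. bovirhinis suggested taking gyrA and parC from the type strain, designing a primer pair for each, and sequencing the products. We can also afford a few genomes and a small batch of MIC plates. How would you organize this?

Each read comes from whichever gene copy matches your primers, so a wild-type result says nothing about copies that failed to amplify. Your colleague's species shows the danger. Japanese M. bovirhinis isolates mostly carry parC′, a homolog about three-quarters identical to ParC as a protein, usually in addition to parC. Often only parC′ has the Ser80 substitution, and ordinary parC still gives a reassuring trace. Whether your species has anything similar needs checking first.

1. Clone your cultures, so that mutations from different strains are not combined.

2. Spend your genomes on field isolates, especially any with a high MIC but wild-type or unamplifiable parC. Search the assemblies with the ParC protein using tblastn and genetic code 4. Keep divergent hits and distinguish them from GyrA. This step matters most, because a few matching references cannot exclude another homolog.

3. Design one pair for gyrA and one for each parC homolog found. Aim for 450–550 bp covering GyrA codons 70–90 or ParC codons 67–87, in E. coli numbering. Put the 3′ ends on flanking bases that distinguish the homologs, and confirm specificity by sequencing products from an isolate with both.

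4. Run every reaction on every isolate, with controls. If there are two homologs, one may really be absent, but obtaining neither invalidates the test.

5. Score all copies together. In M. bovirhinis, a GyrA Ser83 change plus a Ser80 change in either ParC or ParC′ predicts low susceptibility. Higher susceptibility is predicted only when every homolog present is wild type, and other patterns need MICs. For your sheep isolates, treat that as a hypothesis.

6. Use your plates on each genotype, including predicted susceptible isolates and any altered only in an extra copy. An unexplained high MIC should send you back to the genome.

Even in M. bovirhinis, the role of parC′ is an association without functional proof, and the calls predict MIC groups rather than cure. Do tell your colleague to add that third reaction.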